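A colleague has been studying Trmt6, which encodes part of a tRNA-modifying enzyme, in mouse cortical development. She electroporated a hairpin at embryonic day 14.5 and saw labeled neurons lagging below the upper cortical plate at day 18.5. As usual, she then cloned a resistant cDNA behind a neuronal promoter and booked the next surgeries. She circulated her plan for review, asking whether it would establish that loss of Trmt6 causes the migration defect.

Most people would begin as she has, by adding back the resistant cDNA alone and blaming the hairpin if nothing improves. However, TRMT6 works in an obligate complex with the catalytic subunit TRMT61A. Neurons may have too little spare TRMT61A to accommodate the added protein, although the hairpin does not target it. A specific defect could therefore go unrescued. The essential revision is to include a group expressing both subunits.

I recommend the following steps.

1. Express TRMT6 in cultured cells with and without TRMT61A, and blot soluble and total protein. Aggregation alone, or stabilization by the partner, warns that her original rescue may fail.
2. Electroporate a non-targeting control and four hairpin groups, adding empty vector, resistant TRMT6, TRMT61A, or both. Equalize total DNA with empty vector.
3. Put both cDNAs behind the same neuronal promoter. Also express TRMT61A and the pair without the hairpin, in case overexpression shifts neurons.
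4. Titrate TRMT6 with TRMT61A present, and adopt the lowest fully effective dose. Use close steps, because a third less plasmid can turn full rescue into partial rescue.
5. Keep the four-day interval, since migration delays can disappear after birth. Score the fraction of neurons in the upper cortical plate per embryo, comparing each rescue with both knockdown and control.
6. Knock down Trmt61a separately and look for a similar defect.
7. If she wants to know whether catalysis matters, repeat the paired rescue with inactive TRMT61A. Any TRMT6 variants should wait until wild-type rescue works, and be tested with the partner at matched protein levels.

Recovery with the pair, but neither subunit alone, would support a specific, partner-dependent phenotype. The precedent is a single complex, and subunit imbalance remains an inferred explanation in neurons. TRMT6 might rescue unaided, which is why her original group stays in the design.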